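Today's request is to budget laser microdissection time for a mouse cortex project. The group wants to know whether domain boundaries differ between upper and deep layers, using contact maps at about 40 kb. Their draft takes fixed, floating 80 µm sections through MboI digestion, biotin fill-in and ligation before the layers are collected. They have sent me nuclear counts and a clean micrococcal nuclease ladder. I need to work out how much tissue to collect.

We should cut at 8–10 µm and base the budget on that. MboI digests poorly in thicker sections, so at 80 µm I could collect plenty of DNA with too few ligation junctions to locate boundaries. Their ladder supports the fixation, but micrococcal nuclease works at thicknesses where MboI struggles.

I expect worries about tearing. Fixing small blocks in 1% paraformaldehyde for 4 h at 17°C should let thin sections withstand even the hour in 1.2% SDS at 65°C.

For 40 kb maps, I will allow roughly 1,500 diploid equivalents per sample. Thin sections contain partial nuclei, so at two profiles per equivalent I need about 3,000 profiles from each layer group in each animal. At 6 pg per equivalent, that should give around 9 ng of DNA. Profile counts on a thin section will convert this into area and laser time.

The protocol works in cortex, but the cutoff comes only from liver. Before booking, I will run a thickness series with MboI, looking for a shorter smear that returns to a high band after ligation.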